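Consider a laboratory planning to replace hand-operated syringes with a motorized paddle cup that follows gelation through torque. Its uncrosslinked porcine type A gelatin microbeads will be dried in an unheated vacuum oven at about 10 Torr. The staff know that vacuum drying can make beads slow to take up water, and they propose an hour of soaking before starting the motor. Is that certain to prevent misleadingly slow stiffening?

The oven pressure is about ten thousand times that at which the effect is established. Beads of this kind dried for a day at 0.001 Torr and 25 °C wet several times more slowly than air-dried beads, and consequently gel late when syringe-mixed at 20 wt% in deionized water. Under those conditions soaking works, and after an hour in water both powders mix to comparable stiffness. With moderate vacuum and a paddle, it is a reasonable remedy to try, but it is not guaranteed and may prove unnecessary.

Simply soaking every sample would leave the question open, since there would be no reference against which to judge recovery. A divided batch supplies one.

First, put half of a washed batch through the oven. Spread the remainder thinly in a ventilated space for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, and seal it with no vacuum finish. Using one batch keeps bead size from confusing the comparison.

Second, place 20 µL of water on each powder and time its disappearance. About a second is normal for the air-dried material.

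Third, prepare both powders at one part beads to four parts deionized water by mass. Run each immediately, and run fresh portions after a 60-minute rest at room temperature. Keep the fill, paddle speed and mixing time identical, work at 25 °C and avoid trapping air.

Finally, compare the torque curves and confirm stiffness directly after mixing on parallel plates at 25 °C, 1 Hz and 0.5% strain. Always compare samples with equal soaking times.

Agreement without soaking means that the oven can be used as it is. A delay that vanishes after the rest is slow hydration, and the proposed soak deals with it. A delay that remains points to a possible lasting change and favors air drying. The laboratory should run this comparison before writing the soak into its procedure.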